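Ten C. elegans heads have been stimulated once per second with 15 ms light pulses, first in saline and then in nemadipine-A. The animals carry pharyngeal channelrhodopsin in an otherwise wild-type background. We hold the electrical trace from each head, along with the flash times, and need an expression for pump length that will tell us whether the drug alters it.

Take the small r spike following R as the endpoint. Contraction begins at E, the corpus repolarizes at R, and the terminal bulb repolarizes at r. Therefore:

t(r) − t(E) = [t(R) − t(E)] + [t(r) − t(R)].

Conventional scoring keeps only the first bracket, so any change confined to the second disappears. Thus nemadipine-A, an L-type antagonist, can prolong paced wild-type pumps with little change in E-to-R. Because findings vary among labs, test the sum against filmed grinder movement, whose time from onset to maximal displacement should match it.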